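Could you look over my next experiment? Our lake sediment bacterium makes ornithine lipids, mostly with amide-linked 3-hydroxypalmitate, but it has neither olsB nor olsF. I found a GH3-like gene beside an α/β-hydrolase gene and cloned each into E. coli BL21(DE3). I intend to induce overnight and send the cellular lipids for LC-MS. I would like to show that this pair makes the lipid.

Break the cells and supply the substrates yourself, since intact E. coli can show no product from a working GH3-like enzyme. Also buy ordinary palmitate. Despite your lipid's structure, 3-hydroxypalmitate may give a much weaker signal. That expectation rests on one enzyme, so run both acids separately.

Prepare extracts at about 1.5 mg/mL protein, including an empty-vector control. Dry 100 µL of 0.1% Triton X-100 with 10 µL of 200 mM fatty acid, resuspend in Tris and sonicate for 20 minutes. Add 100 µL extract and bring to 200 µL with final concentrations of 50 mM Tris (pH 8), 5–10 mM ATP, 10 mM MgCl₂ and 1 mM ornithine, an untested starting level.

Incubate at 30°C for 30–60 minutes. Stop with 500 µL methanol and 250 µL chloroform, finish the Bligh–Dyer extraction and pool several reactions. Look for N-palmitoyl ornithine at [M−H]⁻ 369.312. It should be absent from the control and depend strongly on ATP, magnesium and fatty acid.

Then combine both enzymes' lysates with the hydroxy acid. If the pair is right, mature lipid should dominate. Confirm by deletion in your isolate if possible.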